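If fly neurons branch alike with a synaptic blocker and with its inactivated control, a quick reader concludes that the blocker does nothing. But the control can alter branching slightly too, perhaps because inactivation is incomplete, so a subtle effect may cancel out. In general, matching a control shows inactivity only when the control is itself inactive.

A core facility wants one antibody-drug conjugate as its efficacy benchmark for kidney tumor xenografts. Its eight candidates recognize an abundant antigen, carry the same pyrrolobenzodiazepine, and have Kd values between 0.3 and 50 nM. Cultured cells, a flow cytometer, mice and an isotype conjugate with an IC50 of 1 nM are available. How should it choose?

**Match the parts**
- The inactivated blocker corresponds to the isotype, which lacks targeting but keeps its payload.
- The control's shift in branching corresponds to background killing, probably through pinocytosis or free drug.
- The overlooked subtle effect corresponds to targeting by the 50 nM binder, whose occupancy at 1 nM is only 1/(1 + 50), or 2%.

**Predict the error.** A viability screen would tend to reject the moderate binders. Fly researchers can add a group carrying neither protein, but no extra baseline reveals targeted killing in cells that are already dying.

**Make the choice.** A fast-dissociating conjugate can show no edge over isotype in culture and still be the most effective in mice, although no ideal Kd is established. Admit candidates on internalization and specific binding after conjugation, retaining varied affinities and epitopes. Compare them with isotype in xenografts, matching loading and molar dose, and reduce doses threefold until differences appear. Monitor circulating antibody for at least three weeks, and choose the tolerated candidate with the best low-dose control after six to seven.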